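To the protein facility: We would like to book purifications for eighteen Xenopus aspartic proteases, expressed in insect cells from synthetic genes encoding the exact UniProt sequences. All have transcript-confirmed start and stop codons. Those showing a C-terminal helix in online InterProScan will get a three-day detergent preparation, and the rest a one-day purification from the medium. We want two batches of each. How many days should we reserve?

Reply: A truncated database sequence is the familiar way to overlook an anchor, but your confirmed start and stop codons remove that concern. The timetable does still depend on a negative answer from a service that has met these sequences before. Where earlier results are reused, an analysis excluded from them can simply go unreported, and the output looks just as it would after a real negative.

Any anchored protease missed in this way would land in your one-day group. You would book too little time, harvest the medium, throw away the cells holding the enzyme, and perhaps blame poor expression. The second batch would repeat the mistake.

Queries identical to UniProt entries could come back from online InterProScan without their helices around 2013, although copies differing by one residue showed them. This was attributed to licensing, which probably kept TMHMM out of the reused results. We don't know that the current service does the same, but we wouldn't assign a protocol on its silence.

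Before booking, please run TMHMM and SignalP directly on the eighteen original sequences. Assign proteins with a C-terminal helix beyond the catalytic domain to detergent preparation, and those with a signal peptide but no anchor to purification from the medium. For two batches, reserve six days per anchored protein and two per predicted soluble protein, taking both counts from the direct predictions.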